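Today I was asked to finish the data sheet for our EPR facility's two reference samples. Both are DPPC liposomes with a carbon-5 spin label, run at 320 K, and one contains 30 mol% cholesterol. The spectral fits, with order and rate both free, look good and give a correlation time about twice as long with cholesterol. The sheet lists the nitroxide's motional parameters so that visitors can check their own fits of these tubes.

I should report the fitted values as they stand. Trouble arises when a label's slowdown is assigned to the unlabelled lipids, whose upper chains can gain order in simulated fluid DPPC with almost no change in correlation time. Reports on that are mixed, and anyone needing host times should check them by NMR relaxation.

This sheet, however, describes the nitroxide itself, which is exactly what EPR observes. No host analysis is needed. I will list each tube's order parameter, correlation time and temperature, including the twofold slowdown.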